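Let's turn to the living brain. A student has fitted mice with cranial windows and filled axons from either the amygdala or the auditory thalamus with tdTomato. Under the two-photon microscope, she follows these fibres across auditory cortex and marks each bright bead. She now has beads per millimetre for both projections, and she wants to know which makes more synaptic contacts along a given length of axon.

Calibrate each projection separately before you rank them. After the last session, fix the tissue, use blood vessels to relocate the imaged axons in volume electron microscopy, and inspect both beads and shafts. That gives you p, the share of beads that are synaptic, and s, the share of presynaptic sites your imaging caught. Multiply beads per millimetre by p and divide by s.

Why go to that trouble? Because tdTomato shows volume. A mitochondrion can make a convincing bead, even a big one, while a synapse on a slender stretch goes unseen. Two projections could therefore look different and have the same density of contacts.

Could she borrow a factor? Well, non-synaptic swellings might be a third of the count or under a tenth. Findings vary between labs, whether pathway or technique is responsible remains untested, and fixed-tissue values may not apply in vivo. You have to check your own preparation.

If she can't, she should publish raw bead densities with sensitivity ranges, stating the p and s assumed for each projection. If those ranges overlap, the ranking stays open.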